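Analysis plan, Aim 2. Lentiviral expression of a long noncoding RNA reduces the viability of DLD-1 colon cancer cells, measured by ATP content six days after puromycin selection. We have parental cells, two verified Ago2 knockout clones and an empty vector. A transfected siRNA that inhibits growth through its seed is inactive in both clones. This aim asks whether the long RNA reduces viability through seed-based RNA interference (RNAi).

Ago2 loss can abolish a transfected siRNA's effect while expressed shRNAs stay active, plausibly through other Argonautes. We will therefore express two known seed-acting shRNAs and a scrambled control with the transcript's backbone, selection and timing. Reports of this mismatch vary between laboratories, so we will check each clone.

After confirming expression, we will divide each construct's viability by that of its negative control within each genotype. The shRNAs will be interpreted first.

- If they lose activity while the transcript retains it, we will report evidence against RNAi.
- If the transcript remains active and the shRNAs persist or yield no usable data, we will report only that Ago2 is not required here and that RNAi remains possible.

Persistent controls will prompt additional deletion of Ago1 and Ago3, repeat controls and measurement of Ago4. We will also test a second cell line and sequence Argonaute-bound small RNAs, captured with T6B peptide, against empty vector. Persistence alone will not count as support for RNAi.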